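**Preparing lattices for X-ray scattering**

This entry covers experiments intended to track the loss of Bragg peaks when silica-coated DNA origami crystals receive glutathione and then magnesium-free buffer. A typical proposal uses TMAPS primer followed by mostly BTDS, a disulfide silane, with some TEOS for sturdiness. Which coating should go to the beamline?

Use BTDS in place of all the TEOS.

1. Retain TMAPS, which primes the DNA, for 30 minutes at 4°C.
2. Add BTDS, warm stepwise to 21°C and shake, allowing 24 hours overall. Even one TEOS per five BTDS yields crystal coatings that glutathione won't dissolve. My suspicion is that TEOS outpaces BTDS during growth.
3. Test any blend beside BTDS alone, with and without glutathione, because outcomes vary by laboratory.
4. Remove magnesium to reveal lost protection, and take the preparation whose lattice collapses only after reduction.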